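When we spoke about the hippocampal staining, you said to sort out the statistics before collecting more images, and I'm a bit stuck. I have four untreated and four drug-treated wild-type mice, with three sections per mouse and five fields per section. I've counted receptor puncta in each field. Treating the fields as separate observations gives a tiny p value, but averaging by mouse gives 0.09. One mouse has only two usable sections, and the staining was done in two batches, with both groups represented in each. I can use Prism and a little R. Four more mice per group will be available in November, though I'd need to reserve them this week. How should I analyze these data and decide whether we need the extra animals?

Reserve the mice now, and analyze with the mouse as your experimental unit. The tiny p value comes from treating related fields as independent animals. Your result is the 0.09, which leaves the question open.

Express counts per area if the tissue area varies, average fields within each section, then average sections within each mouse. Keep the mouse with two sections, as its mean is only slightly less precise. If each mouse was stained in one batch, run a two-way ANOVA in Prism with treatment and batch as main effects, or use lm(puncta ~ treatment + batch) in R. Accounting for batch may sharpen the comparison. Plot one point per mouse and report the difference with its 95% confidence interval.

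If a mouse's sections span both batches, use section means with lmer(puncta ~ treatment + batch + (1|mouse)), loading lmerTest first. Choose the model from the design, whichever p value it gives.

To judge numbers, put the smallest difference you would care about and the standard deviation between mice into power.t.test. Eight per group gives about 80% power for a difference of 1.5 standard deviations, while a difference of one needs about 17. Your p value implies roughly 1.4, but small studies estimate this poorly, so eight is reasonable only for a large effect. I would release the reservation only if the confidence interval already excludes any effect worth pursuing. More images of the same mice will probably add little.

Because you have already looked at the results, adding animals and retesting at 0.05 inflates the false positive rate somewhat. Write down the plan now, analyze once after November with cohort accounted for, and report the two stages. For a strictly confirmatory claim, treat these data as a pilot and power a fresh cohort.

In November, randomize treatment, balance the staining batches and count blind with fixed settings. Restaining a few spare sections from the first cohort will reveal any drift.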